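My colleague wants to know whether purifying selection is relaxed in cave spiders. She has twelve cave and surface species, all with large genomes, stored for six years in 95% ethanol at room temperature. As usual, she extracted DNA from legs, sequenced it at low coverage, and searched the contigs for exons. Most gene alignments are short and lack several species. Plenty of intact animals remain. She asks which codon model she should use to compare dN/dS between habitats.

Better coding sequences will matter more than the model. Shotgun reads mostly land outside exons, leaving genes scattered across contigs. Her remaining spiders may well hold usable RNA despite their storage, potentially supplying thousands of shared orthologs. She should set vouchers aside, grind a few whole bodies over liquid nitrogen, extract with TRIzol and glycogen, and sequence amplified cDNA from the best preparations. If the assemblies approach 90% BUSCO recovery, with fragments tallied separately, she can process the other species, remove prey and microbial sequences, and fit codon models to the rebuilt alignments.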